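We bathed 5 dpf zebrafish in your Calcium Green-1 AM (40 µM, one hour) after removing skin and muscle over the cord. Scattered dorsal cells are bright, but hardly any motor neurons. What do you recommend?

I recommend removing only the skin and leaving the muscle intact. Motor neurons appear to take up the dye through their axons in the muscle, so your dissection probably cut their loading route while exposing dorsal cells to the bath.

Under tricaine, peel the midbody skin on both sides, apply the same 40 µM dye for a full hour in the dark, and wash well. This should label most local motor neurons and few other cells.

Before judging the loading, watch the ventral cord during a brief tail shock, without tricaine. Healthy cells are dim at rest, so if somata appear, you may only need longer exposures. Bright dorsal cells that never change may be injured.

If loading stays poor, backfill with Calcium Green-1 dextran (10,000 MW):

- Dissolve the dextran at about 25% w/v in 10% Hanks' solution.
- Anesthetize intact 4 dpf larvae in 0.02% tricaine and inject about 1 nl into the muscle of two or three segments, where damaged motor axons take it up.
- Let them recover overnight in the dark, then image on the injected side. Paralyze with α-bungarotoxin and wash out the tricaine, which suppresses firing.

For a same-day fallback, dissolve the AM ester at 10 mM in DMSO with 20% Pluronic F-127, dilute tenfold in saline, and filter. Pressure-inject into the ventral cord and wait an hour. This also labels interneurons, so cell identity is less certain.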